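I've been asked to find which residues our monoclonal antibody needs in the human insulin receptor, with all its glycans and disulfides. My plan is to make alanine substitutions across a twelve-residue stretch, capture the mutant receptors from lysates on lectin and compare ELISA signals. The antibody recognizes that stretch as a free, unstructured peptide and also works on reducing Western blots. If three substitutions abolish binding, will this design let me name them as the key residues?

A rushed answer could mistake three poorly expressed mutants for three essential residues. I need an expression measurement and a control antibody that binds elsewhere on the receptor.

Do I also need to stain cells? With a protein like this, I would want that if I were claiming that the fold survived mutation. In a viral envelope glycoprotein, conformational antibodies can give reassuring ELISA signals for mutants that look misfolded by cytometry of fixed, permeabilized cells. But my antibody recognizes an unstructured peptide and reduced protein. Its epitope is linear, and either format can pick out the key residues of such an epitope.

So I'll titrate on wild type, choose a dilution in the linear range, take off the mock signal and scale everything to wild type. I'll set aside anything expressed below 40%. A position counts if my antibody drops below 25% while the control stays above 75%.

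The design is sound. I'll use the ELISA by itself and report the positions meeting those criteria as key binding residues in that assay.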